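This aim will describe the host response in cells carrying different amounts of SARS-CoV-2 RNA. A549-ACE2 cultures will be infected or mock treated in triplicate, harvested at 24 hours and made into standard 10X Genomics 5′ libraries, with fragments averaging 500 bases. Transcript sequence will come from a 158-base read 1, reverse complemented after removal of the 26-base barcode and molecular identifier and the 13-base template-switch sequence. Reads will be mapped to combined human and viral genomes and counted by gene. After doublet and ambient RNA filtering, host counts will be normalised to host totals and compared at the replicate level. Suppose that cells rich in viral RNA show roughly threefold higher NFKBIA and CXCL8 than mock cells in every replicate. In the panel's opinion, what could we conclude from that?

Let's start with what we actually read. Removing 39 bases from 158 leaves 119 at the transcript's 5′ end, ample to identify most human genes. Reverse complementing gives the orientation expected of the usual transcript read. Could reading this end distort host counts? We may lose some molecules with unannotated start sites, but that loss should largely cancel when we compare the same gene between conditions. To manufacture our result, infection would have to change mapping efficiency threefold in the same direction for two separate, well-annotated genes, which is very unlikely.

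Next we consider the denominator. Using host totals prevents viral reads from diluting host expression. Viral host shutoff can still shrink those totals, so threefold enrichment need not mean three times as many molecules per cell. However, both genes are established NF-κB targets, making induction a more natural explanation than selective survival alone.

We can therefore conclude that cells rich in viral RNA reproducibly express NFKBIA and CXCL8 at about threefold higher levels relative to their host transcriptome, consistent with an NF-κB-driven inflammatory response. The read layout does not undermine that. Comparing them with low-virus and bystander cells from the same cultures will show whether the response tracks viral burden or is culture-wide.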